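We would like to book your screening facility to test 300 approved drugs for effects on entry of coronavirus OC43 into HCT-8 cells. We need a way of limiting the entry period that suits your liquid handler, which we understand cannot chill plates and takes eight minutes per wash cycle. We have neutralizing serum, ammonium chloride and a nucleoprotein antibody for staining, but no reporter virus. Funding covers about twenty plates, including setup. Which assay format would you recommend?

I'd recommend a 384-well nucleoprotein immunofluorescence assay, with entry ended by adding ammonium chloride. A single addition needs no chilling or timed washing, whereas an eight-minute wash would blur a short entry period.

Pretreat the cells with drugs at 10 µM for an hour, add virus at 33°C, and then add ammonium chloride to a final 20 mM in HEPES-buffered medium. Leave it on until fixation at about 16 to 24 hours, then stain nucleoprotein and nuclei. Aim for 20 to 30% infected cells in the vehicle wells. Dispense virus and stop solution in the same order and at the same pace, so that every well gets an equal interval.

The main thing to establish is that ammonium chloride fully blocks your stock in HCT-8 cells, since entry through surface proteases can bypass it. During setup, add it at 0, 30, 60, 90, 120 and 180 minutes, and choose a time giving about half the maximum infection, where delays are easiest to see. Time-zero addition should reduce infection by at least 90%, and late addition should have little effect. If it leaks or harms the cells, use neutralizing serum as the stop instead, although that can miss effects after uptake and uses a fair amount of serum. Give the serum its own time course, with extra points at 10 and 240 minutes, because half-escape depends on the antibody and could fall earlier or later than with ammonium chloride.

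Because the drugs stay on, replication inhibitors will score too. Run matching plates with drugs added just after the stop, and prioritize compounds that work much better when added beforehand. All 300 fit on one plate with vehicle, uninfected and time-zero stop controls, so allow five plates for setup, six for both arms in triplicate, and six for dose responses, leaving three spare. Look for a Z′ near 0.5 or better before screening, and flag drugs that reduce nuclear counts by more than about 20 to 30%.

Expect several hits to be weak bases that raise endosomal pH. Retesting with the serum stop, at its own calibrated interval, can help separate slowed uptake from these later effects, but confirm any uptake claim by stripping surface virus with protease.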